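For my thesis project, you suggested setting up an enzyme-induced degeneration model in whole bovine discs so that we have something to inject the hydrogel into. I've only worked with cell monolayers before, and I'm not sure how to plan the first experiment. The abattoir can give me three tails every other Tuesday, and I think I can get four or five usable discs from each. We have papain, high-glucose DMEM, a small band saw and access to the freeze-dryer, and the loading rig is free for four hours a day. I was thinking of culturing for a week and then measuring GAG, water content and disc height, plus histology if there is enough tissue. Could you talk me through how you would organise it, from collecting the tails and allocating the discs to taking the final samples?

Make the first experiment a papain dose-finding pilot without hydrogel, aiming for reproducible GAG loss with an intact annulus. Use one delivery beforehand to practise dissection and sterile culture.

1. Collect the tails chilled and dissect that day. Disinfect with povidone-iodine, remove the muscle, and saw close to each endplate, leaving 1 to 2 mm of bone. Keep everything moist with saline gauze.
2. Jet-rinse the bone with sterile PBS, since clots block nutrient entry, then wash in antibiotics. Record mass, diameter and calliper height.
3. Allocate one disc per tail to each of four groups: fresh baseline (washed identically and sampled that day), PBS injection, low papain and high papain. Rotate levels, because discs shrink down the tail. Any fifth discs become uninjected cultured controls.
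4. Culture overnight at 37°C and 5% CO2 in vented pots, each with about 50 mL DMEM, 10% serum and penicillin/streptomycin. Change the medium every two days, freezing some for GAG release.
5. On Wednesday, inject about 100 µL centrally through a 27G needle, slowly, pausing before withdrawal. Try 30 and 100 U/mL, freshly prepared. Rehearse with dye first.
6. Load all cultured groups equally, starting around 0.02 to 0.2 MPa at 0.2 Hz for an hour daily. That needs three chambers for twelve discs. With only one, use static weights giving about 0.1 MPa instead, since unloaded discs swell.
7. Harvest the next Wednesday, measuring height and sampling at a consistent time after loading. Halve each disc sagittally and photograph it. Fix one half in formalin, decalcify, and stain with safranin O. From the other, weigh nucleus, inner annulus and outer annulus separately straight away, freeze-dry, reweigh for water content, and digest for a DMMB assay of GAG per dry weight.

Compare each region's water content with both the fresh and PBS discs from that tail. The outer annulus of controls can swell in culture, making papain discs look dehydrated when they are still near fresh values. This doesn't happen in every setup, so check whether your PBS discs gained water.

Repeat with the next delivery to reach six animals, then choose the lowest dose that reliably leaves room for your gel. Papain often creates a cavity, so if you want milder depletion with the nucleus intact, lower the dose or switch to chondroitinase ABC.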